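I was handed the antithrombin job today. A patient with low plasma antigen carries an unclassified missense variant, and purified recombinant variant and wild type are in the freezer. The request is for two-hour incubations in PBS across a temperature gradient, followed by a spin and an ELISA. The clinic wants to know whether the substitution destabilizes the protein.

PBS is the only medium listed, yet antithrombin spends its life surrounded by concentrated macromolecules. Crowding encourages self-association, so I could get matching curves from a variant that really is impaired. I cannot predict whether this one will behave that way. I will therefore split each protein between plain buffer and 30% Ficoll and heat all four sets together, each normalized to its own refrigerated control. I will take the variant's midpoint minus the wild type's in each medium, then test whether Ficoll makes that number more negative.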